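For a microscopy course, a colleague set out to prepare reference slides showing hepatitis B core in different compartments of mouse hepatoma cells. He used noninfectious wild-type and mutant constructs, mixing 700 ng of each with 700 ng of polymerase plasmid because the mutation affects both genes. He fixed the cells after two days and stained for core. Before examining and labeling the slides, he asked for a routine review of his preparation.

These slides should be remade before serving as references. So much polymerase can restrain core in the cytoplasm, leaving a nuclear mutant mislabeled. For 700 ng of core plasmid, he should stay beneath one-fifth, or 140 ng, and could try 80 ng. Because that figure is borrowed from Huh7 cells, a slide without polymerase should check for remaining bias. Nor should he presume wild type is cytoplasmic, as it can be nuclear early or at low levels. He should determine its pattern at the same dose and time, with the same antibody, and blot for comparable expression.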